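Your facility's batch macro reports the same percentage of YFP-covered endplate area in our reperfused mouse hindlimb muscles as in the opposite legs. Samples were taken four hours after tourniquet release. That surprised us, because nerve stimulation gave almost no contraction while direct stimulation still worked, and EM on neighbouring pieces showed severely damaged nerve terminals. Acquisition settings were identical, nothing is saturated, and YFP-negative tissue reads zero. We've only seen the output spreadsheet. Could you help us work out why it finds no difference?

My best bet is that damaged terminals have broken into fragments that stay in place and still fluoresce, so the macro counts them as coverage. Neurofilament can do this within hours of complement injury, but it's less certain for YFP after reperfusion. First compare raw z-stacks and masks for a few endplates per leg, at identical display settings.

1. If branches are fragmented, classify at least 100 endplates per leg, blind, as continuous, fragmented (however bright) or vacant. Report all three, with percentage continuous as the main outcome. Control legs should be overwhelmingly continuous.
2. If dim terminals have full masks, the threshold is too permissive or adapts to each image. Fix it using control legs, disable smoothing and hole filling, and also report YFP intensity within each endplate.
3. If YFP-free endplates are skipped, selection probably depends on YFP. Define endplates from bungarotoxin alone.
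4. If terminals really look intact, YFP may be outlasting function at four hours. Try synaptophysin or SV2 staining, sample at 24 hours, or quantify the EM.

Send us those images and we can check the macro.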